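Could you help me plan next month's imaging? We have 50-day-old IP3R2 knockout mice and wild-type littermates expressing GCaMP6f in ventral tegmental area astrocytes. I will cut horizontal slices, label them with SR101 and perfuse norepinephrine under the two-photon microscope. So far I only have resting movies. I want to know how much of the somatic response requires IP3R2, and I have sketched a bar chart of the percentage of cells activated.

Start with wild types, using 10 μM norepinephrine in TTX. This can recruit nearly every soma, but some labs see no clear response even at higher doses, for unknown reasons. If yours stay quiet, test hippocampal astrocytes as a positive control and hold off on interpreting knockouts.

Once wild types respond, expand that chart to show size and shape. Most knockout somata may still respond, with a plateau about a third as high as the wild-type oscillations, leaving your two bars almost equal. That pattern has limited support, so look for it in your own traces.

1. Choose expressing, SR101-positive somata at 820 nm, where brightness does not depend on calcium.
2. Record three baselines and a three-minute application at 920 nm.
3. Compute (F − F0)/F0 with a fixed pre-drug F0, because a sliding baseline can erase plateaus.
4. Analyze the minute after the whole field rises two standard deviations above baseline.
5. Compare maximum amplitude and area under the curve, and show traces beside your percentages.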